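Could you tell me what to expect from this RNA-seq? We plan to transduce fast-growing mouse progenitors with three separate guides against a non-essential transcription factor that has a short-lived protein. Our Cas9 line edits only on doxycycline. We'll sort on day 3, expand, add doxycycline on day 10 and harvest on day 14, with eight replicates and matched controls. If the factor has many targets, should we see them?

Off-target cutting is the usual fear, but agreement among your three guides will address that.

A single harvest two weeks in did make me pause, because responses can wear off before anyone looks. In dividing knockout pools, a signature present on days 3–5 can vanish by day 7, possibly through overgrowth or compensation. Labs differ on this, so week-old knockouts showing nothing need an earlier check.

Either process needs time after the gene is lost, however, and your cells spend their first ten days unedited. Your harvest falls four days after induction, which is already the recommended starting point for a non-essential gene. Go ahead, and expect target changes shared across guides, modest in size because some cells will retain function.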